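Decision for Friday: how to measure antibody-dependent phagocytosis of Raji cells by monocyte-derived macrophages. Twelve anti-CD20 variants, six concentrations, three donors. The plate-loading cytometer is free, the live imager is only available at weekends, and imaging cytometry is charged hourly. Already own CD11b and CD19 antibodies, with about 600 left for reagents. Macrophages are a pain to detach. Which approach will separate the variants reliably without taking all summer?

I'd use the plate cytometer, with co-cultures in ultra-low-attachment 96-well plates. That's 432 wells in duplicate, or two plates per donor with controls. The 600 goes on plates, CellTrace dye and Accutase.

I'll detach the macrophages once in bulk, then mix 25,000 with 100,000 labelled, opsonised Raji for two hours, using tenfold dilutions from 10 µg/mL. After staining cold, I'll score CD11b-positive, dye-positive, CD19-negative cells, since CD19 flags Raji stuck outside. Every plate gets isotype and rituximab controls, with cytochalasin D to confirm uptake.

One pilot will set the dose range, then I'll rank variants by area under the curve relative to rituximab within each donor. If detachment damages the macrophages, my fallback is weekend imaging with pHrodo-labelled Raji. Imaging cytometry only merits an hour to confirm internalisation.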